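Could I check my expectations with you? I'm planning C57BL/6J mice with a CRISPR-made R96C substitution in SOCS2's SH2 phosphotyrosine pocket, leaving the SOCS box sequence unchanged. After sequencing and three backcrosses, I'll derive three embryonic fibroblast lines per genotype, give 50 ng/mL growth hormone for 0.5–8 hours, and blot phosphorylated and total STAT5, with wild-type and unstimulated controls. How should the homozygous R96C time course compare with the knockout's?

Let's sketch the circuit. Growth hormone activates JAK2 and STAT5, and STAT5 induces SOCS2. SOCS2 then binds phosphotyrosines on the receptor through its SH2 domain, competing with signalling proteins and bringing in the ubiquitin ligase through its SOCS box. Both actions need that docking, and Arg96 is a key phosphate contact, so R96C should largely disable both.

Now suppose our blots and controls look fine, but we draw the wrong conclusion. What couldn't they see? The substitution might also unfold the protein or disrupt ligase assembly, so that we blame phosphotyrosine binding for a broader defect. For that, a change in the exposed binding pocket would have to disturb the core fold or the separate surfaces that bind Elongin B/C and Cullin 5. The domains do pack together, but removing a ligand-contacting side chain is much more likely to act locally. Even if assembly suffered, we'd predict the same time course, since a ligase that can't find the receptor already can't remove it. SOCS2 abundance and an Elongin co-immunoprecipitation would support a claim about mechanism, but our prediction doesn't depend on them.

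We might also wonder whether the intact SOCS box could tie up Elongins and Cullin 5, making the mutant worse than the knockout. That would require enough idle SOCS2 to deplete a shared pool, which is unlikely for a short-lived protein expressed from its own locus.

So we expect homozygous R96C to look essentially like the knockout. Both should have little phosphorylated STAT5 without hormone and a strong response at 30 minutes, broadly like wild type because SOCS2 feedback takes time to build. Over the following hours, both should retain more phosphorylated STAT5 than wild type, with total STAT5 little changed. The signal should still decline, since phosphatases, CIS and SOCS3 remain, so we're looking for a similarly delayed shutoff in the two mutants.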